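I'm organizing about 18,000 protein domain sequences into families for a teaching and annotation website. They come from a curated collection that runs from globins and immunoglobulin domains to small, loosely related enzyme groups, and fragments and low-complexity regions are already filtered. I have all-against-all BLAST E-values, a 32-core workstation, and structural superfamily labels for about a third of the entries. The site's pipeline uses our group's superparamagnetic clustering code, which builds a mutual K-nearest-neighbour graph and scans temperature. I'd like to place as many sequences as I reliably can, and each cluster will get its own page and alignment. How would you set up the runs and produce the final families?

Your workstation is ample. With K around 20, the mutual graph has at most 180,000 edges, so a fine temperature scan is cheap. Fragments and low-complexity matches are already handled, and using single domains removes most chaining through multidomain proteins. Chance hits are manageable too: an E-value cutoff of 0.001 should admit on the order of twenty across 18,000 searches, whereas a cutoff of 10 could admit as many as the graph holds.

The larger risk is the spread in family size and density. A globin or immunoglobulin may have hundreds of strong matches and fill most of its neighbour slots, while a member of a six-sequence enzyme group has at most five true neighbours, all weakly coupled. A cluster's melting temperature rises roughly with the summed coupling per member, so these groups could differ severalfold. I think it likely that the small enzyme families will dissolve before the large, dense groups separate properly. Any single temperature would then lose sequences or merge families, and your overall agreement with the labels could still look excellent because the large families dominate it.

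If one temperature cannot suit every family, why should one K? A small K leaves out divergent sequences whose relatives have closer neighbours to choose. A larger K can connect them, but it also adds edges to sequences that were already well placed, which risks blurring good family boundaries. Nothing obliges you to reopen those assignments in order to place the leftovers.

I would therefore raise K in stages, using that E-value cutoff throughout. Start very small, say at K = 2, scan from frozen to melted, and take each cluster that melts without splitting further, at whatever temperature it appears. Freeze its membership and replace it with its most central sequence. Cluster those representatives with the unassigned sequences at about 6, then 20, 64 and all neighbours, keeping every earlier assignment.

Freezing preserves early mistakes too, so use your roughly 6,000 labels to score the first clusters and each round's additions separately. Stop when the additions become too unreliable, align the resulting families, and list the rest as unassigned.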